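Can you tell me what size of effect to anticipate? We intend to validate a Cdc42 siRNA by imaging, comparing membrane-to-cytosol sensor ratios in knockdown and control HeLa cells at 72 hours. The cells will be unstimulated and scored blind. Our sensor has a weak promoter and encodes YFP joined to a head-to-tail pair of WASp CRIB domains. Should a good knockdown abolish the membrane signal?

That prediction holds only if the target is all that keeps a two-copy binder in place. Multiplying a domain can make its secondary attractions strong enough to matter, and any signal they produce may outlast removal of the target.

Expect a rim in your controls, because directly paired WASp CRIBs localize to the resting HeLa plasma membrane even under a weak promoter. Don't assume that Cdc42 puts them there. WASp also interacts with phosphoinositides, and pairing probably strengthens that, though this hasn't been tested. I therefore can't promise any drop. The rim might survive an excellent knockdown, and you would discard a good siRNA.

Confirm protein loss by blot, and give the imaging a cleaner baseline. Fuse one CRIB to dimericTomato, or move YFP between your two domains. Either partly prevents the prelocalization and relocates more than a single domain. After checking resting cells against free fluorescent protein, recruit the ITSN1 catalytic region with rapamycin and image for five minutes, choosing similarly dim cells in both groups. With the dimer, expect controls to lose roughly 30% of their background-corrected cytosolic signal, and judge the knockdown by how far it reduces that response.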